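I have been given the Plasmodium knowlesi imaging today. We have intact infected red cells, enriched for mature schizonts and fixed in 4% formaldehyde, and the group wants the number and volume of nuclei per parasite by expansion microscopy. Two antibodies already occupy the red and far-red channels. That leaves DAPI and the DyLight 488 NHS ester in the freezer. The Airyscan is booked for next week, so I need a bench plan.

The hard part will be telling where one nucleus ends and the next begins, since thresholding DAPI alone can join close neighbours. I need the counterstain to draw boundaries, and that depends on its diluent.

My instinct is to keep BSA away from an amine-reactive dye. In P. falciparum, however, plain PBS makes this dye favour rhoptries and centriolar plaques, whereas 3% BSA brings out the red cell membrane, parasite plasma membrane and nuclear envelope. Blocking beforehand does not achieve this. The BSA has to be present with the dye.

The evidence is thin and I am changing species, so a pilot comes first.

1. I will anchor, embed, denature and expand as usual, measuring the linear expansion factor.
2. I will return one gel to PBS, block for 30 minutes in 3% BSA, apply primaries, wash and cut it in half.
3. One half gets 10 µg/mL ester, secondaries and DAPI in 3% BSA/PBS. The other gets the same mixture in plain PBS. Both shake gently in the dark for 2.5 hours at room temperature.
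4. After three 10-minute washes in PBS with Tween-20, I will re-expand in water and take stacks at 0.2–0.3 µm spacing, recording the diluent.
5. In single slices of the BSA half, I will look for host outlines, parasite edges and nuclear rims. Edge contrast decides this, regardless of brightness.
6. If the rims appear, I will subtract NHS from DAPI in segmented schizonts, generate automatically thresholded surfaces, and check for fused, split or eroded nuclei.
7. I will divide volumes by the expansion factor cubed, about 91 for 4.5-fold.

These will still be volumes of DNA staining. I also cannot call the outlines a lipid stain, because the mechanism is unknown. The remaining gels wait until the pilot passes.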